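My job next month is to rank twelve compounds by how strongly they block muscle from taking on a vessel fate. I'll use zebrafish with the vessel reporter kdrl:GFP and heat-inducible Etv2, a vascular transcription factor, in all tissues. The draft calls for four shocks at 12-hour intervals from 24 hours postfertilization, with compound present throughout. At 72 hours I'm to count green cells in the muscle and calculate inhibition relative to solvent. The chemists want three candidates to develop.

The four shocks catch my eye, because the solvent controls get them too. In this line, that schedule leaves no reporter-positive fibers at 72 hours, although a single shock produces them. Why it does so remains open, but the consequence for my ranking is plain. Percent inhibition is 100 × (1 − treated count / solvent count), and I would be dividing by zero. An inert compound would look just like a powerful blocker.

I can see the appeal of keeping Etv2 on, since days of continuous induction make early vessel cells in some human cultures. For a screen in dishes I would compare brief and sustained induction, with and without withdrawal. For these embryos the schedule is already clear.

I'll give 30 minutes at 38.5°C once, at 24 hours, and then hold them at 28.5°C. I'll count green cells outside native vessels, whatever their shape, and note circulation and swelling so that general toxicity doesn't pass for inhibition. The chemists will get their three candidates from those single-pulse counts.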